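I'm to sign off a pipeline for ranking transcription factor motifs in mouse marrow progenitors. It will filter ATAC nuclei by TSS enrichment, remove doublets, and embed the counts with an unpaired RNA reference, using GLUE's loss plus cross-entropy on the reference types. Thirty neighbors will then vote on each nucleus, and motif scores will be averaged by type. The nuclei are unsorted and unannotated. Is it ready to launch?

Most of this is routine, but one term in the loss is lopsided. It grades only the reference cells, yet it changes the map on which both datasets are placed. A term like that can improve the arrangement of the graded cells at the expense of their overlap with the rest, probably because the rest don't vary in quite the same ways.

The neighbor vote depends entirely on that overlap. If erythroid nuclei drift toward myeloid reference cells, I'll average them into the wrong group, flatten the real motif contrasts, and perhaps report GATA activity where it doesn't belong.

It needs one edit first. RNA-label supervision is usually no help to transfer, and for GLUE the expected effect is a loss, even among shared types. I can't say how large it would be in marrow, and with no independent ATAC labels I can't measure it. Tighter reference clusters wouldn't tell me. I'll set the cross-entropy weight to zero, keep the counts and the 30-neighbor vote, and launch with GLUE's default objective.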